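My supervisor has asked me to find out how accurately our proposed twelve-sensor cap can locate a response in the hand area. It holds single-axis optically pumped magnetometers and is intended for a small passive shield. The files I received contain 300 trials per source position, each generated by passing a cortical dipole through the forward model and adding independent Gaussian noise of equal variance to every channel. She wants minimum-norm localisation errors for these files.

The layout makes me wonder about homogeneous field correction. In real recordings from a cap like this, nearly uniform environmental fields can outlast reference regression. Projecting them out may then improve both signal-to-noise ratio and localisation, even though the traces become much smaller.

What went into these files, though? They hold a dipole field and independent channel noise. Nobody added an environmental field, so the reason for accepting that signal loss is absent. Removing three of twelve dimensions would leave √(9/12), or about 87%, of the root-mean-square noise, while a patch this small could lose a much larger share of its signal.

I will do the standard analysis. I will average the trials, estimate noise covariance from the baselines, whiten at the full rank of twelve and compute the minimum-norm solution with the unmodified lead field. Then I will measure the distance from each estimated maximum to its true dipole, and plot those errors beside the lead field norms to show where coverage is poor. My report will state that the errors describe performance under sensor noise alone.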